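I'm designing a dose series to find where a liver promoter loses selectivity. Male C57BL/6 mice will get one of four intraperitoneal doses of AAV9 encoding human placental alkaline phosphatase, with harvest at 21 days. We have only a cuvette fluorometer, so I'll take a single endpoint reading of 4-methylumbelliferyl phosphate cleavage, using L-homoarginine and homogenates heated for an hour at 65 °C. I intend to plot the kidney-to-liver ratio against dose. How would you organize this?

An endpoint reading adds up all the fluorescent product in the cuvette, whether the reporter made it or something else did. In the usual rate version of your assay, kidneys from male C57BL/6 mice read high with no vector at all, despite heat and L-homoarginine. Liver has no comparable background. Your ratio could therefore suggest leakage at every dose, and look worst at the lowest, simply because the denominator shrinks. The background's size in your endpoint format is uncertain, so start with the following plan.

1. Test kidney and liver from about three untreated mice, using 30 µg protein per reaction, a buffer blank and placental phosphatase standards. Read these cuvettes at several times, including your intended endpoint, to get slopes. If kidney is as flat as liver and the blank, you can analyze it like any other organ.

2. Add a vehicle group to the series, and include its kidneys in every session with identical heating and incubation times. This is the change that matters most. Your lowest dose cannot substitute, because it may express some reporter, and neither buffer nor liver shows what kidney contributes.

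3. Fix part of every kidney in paraformaldehyde. Stain with nitroblue tetrazolium and X-Phos, including vehicle kidney and a tissue known to express the reporter.

4. At doses where treated and vehicle kidneys are similarly high and nothing stains, call the reading background. Leave out the ratio, explain why, and show the staining. Weak expression remains possible at those doses, so don't enter a zero.

5. If a dose lacks the vehicle comparison or an independent readout, list its kidney result as unresolved.

Plot liver activity against dose on its own, and declare a loss of selectivity in kidney only at doses where the reading exceeds vehicle and staining or reporter mRNA confirms it.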